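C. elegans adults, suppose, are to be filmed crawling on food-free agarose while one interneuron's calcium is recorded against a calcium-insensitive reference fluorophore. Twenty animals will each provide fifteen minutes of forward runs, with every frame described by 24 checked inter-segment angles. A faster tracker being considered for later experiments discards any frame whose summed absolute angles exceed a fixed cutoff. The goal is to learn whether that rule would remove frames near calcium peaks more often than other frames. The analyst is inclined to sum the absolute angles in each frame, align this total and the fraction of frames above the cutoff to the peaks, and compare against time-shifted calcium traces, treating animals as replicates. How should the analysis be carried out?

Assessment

Summing absolute angles throws away the direction of each bend and its position along the body, so quite different postures can give the same total. That would matter if we were asking what the neuron encodes. Here we are asking what the tracker would discard, and it uses exactly this total. Any tracking noise that inflates the sum is likewise part of what the rule acts on, and the angles have been checked. A mean total could hide changes in the upper tail, but the fraction above the cutoff measures that tail directly.

On the calcium side, bending can move the neuron or shift its focus, creating apparent peaks just when curvature is high. The reference fluorophore undergoes the same movement, so the ratio should largely cancel this. The indicator also lags the neuron's activity, but our question concerns frames near the recorded peaks, and the aligned time course will show an offset on either side.

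Once the two signals are lined up, chance association becomes the concern. Both posture and calcium change smoothly, so neighboring frames are far from independent. Shifting the calcium trace preserves each signal's structure while breaking their alignment, which gives us the appropriate baseline. Crawling is rhythmic, but its cycles last seconds and drift in phase, so fifteen minutes offers ample distinct shifts. Nor will one unusually curved or active worm masquerade as thousands of observations, because the comparison is made within each animal and the twenty animals are the replicates. The result will describe forward runs, which are the behavior being sampled.

We can confidently go ahead as the analyst proposes. We sum the 24 absolute angles per frame, apply the tracker's cutoff, align the total and the discarded fraction to calcium peaks, and compare each animal with its own time-shifted baseline. The excess discarded fraction near peaks, with its uncertainty across animals, answers the question.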